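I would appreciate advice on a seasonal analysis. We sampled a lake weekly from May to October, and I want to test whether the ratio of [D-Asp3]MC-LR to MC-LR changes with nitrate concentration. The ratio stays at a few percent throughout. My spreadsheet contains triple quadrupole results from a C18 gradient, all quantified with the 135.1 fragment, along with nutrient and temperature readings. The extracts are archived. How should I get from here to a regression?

Secure the numerator first. Your 135.1 signal may include dmAdda compounds, isomers that accompany MC-LR and are missing a methyl along the Adda backbone. They can share the analyte's retention time and pass a 213.1 ratio check. A steady proportion would raise every ratio, while a changing proportion could create or conceal a nitrate trend. Little is known about their levels in lakes.

1. Remeasure the archive using 981.5 → 539.3 for amount and 375.2 for identity, which together pinpoint the demethylation. Validate both and establish their quantitation limits.
2. Follow 553.3, 361.2 and 585.3 as well. All three rising under the analyte is the dmAdda signature.
3. Ensure that [Dha7]MC-LR, expected near MC-LR, stays outside the integrated 539.3 peak.
4. For each week, compare standard-calibrated results from 539.3, 375.2 and 135.1. Investigate disagreement between the first two, and read a high 135.1 result as likely extra isomers.
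5. Rebuild the ratios from 539.3, then regress their logarithms on nitrate, allowing for temperature and correlation between weeks. Treat unquantifiable values as censored.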